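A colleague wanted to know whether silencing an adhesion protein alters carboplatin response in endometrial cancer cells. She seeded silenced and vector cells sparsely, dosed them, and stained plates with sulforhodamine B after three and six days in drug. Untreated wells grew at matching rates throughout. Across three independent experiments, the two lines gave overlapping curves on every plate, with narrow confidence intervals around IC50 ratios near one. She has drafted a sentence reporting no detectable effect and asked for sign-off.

Her reading is sound. Overlapping carboplatin curves can mislead when the only readout is at about 72 hours, probably because cells that are going to die still contribute protein. Her experiment included six days of exposure, with controls still growing, and the lines remained alike. The conclusion therefore does not depend on an early negative, and no additional assay is needed. She should give the IC50 ratios with their intervals and exposure times, report no detectable effect over the durations tested, and move on.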